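Division-blocking drugs are used to double plant chromosomes. I read that stem pieces shaken in medium with solvent alone can also yield doubled shoots, possibly from stress. Anyone who credits every such shoot to the drug is counting the handling too.

Then there are beetle larvae lacking a digestive enzyme. Feeding them the enzyme improves survival, but boiled enzyme helps somewhat as well, probably as accessible food. In each case the treatment brings along more than the activity under test.

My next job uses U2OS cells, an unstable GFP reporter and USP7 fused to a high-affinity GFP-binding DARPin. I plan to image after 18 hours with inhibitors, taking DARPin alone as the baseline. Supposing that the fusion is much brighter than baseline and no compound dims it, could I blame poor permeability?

My baseline lacks the enzyme's bulk as well as its chemistry, and material can have effects after its activity is gone. The tether is my shaking flask, a delivery step that may contribute, and inhibited USP7 is my boiled enzyme. Compounds could enter, work perfectly and leave the cells green. So no, I couldn't.

With the tight nanobody vhhGFP4, dead USP7 outshines nanobody alone and nearly matches active enzyme, perhaps by covering the reporter. I need a dead fusion to learn whether my DARPin does this. If so, subtracting background, as one would for shoots, will leave almost nothing to measure. I'll instead screen single interface substitutions, seeking what R35Q achieves in vhhGFP4: binding loose enough that rescue needs catalysis. I'll test each with active, dead and no enzyme, keep the best separation with a strong signal, and confirm that the validated inhibitor FT671 dims it.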